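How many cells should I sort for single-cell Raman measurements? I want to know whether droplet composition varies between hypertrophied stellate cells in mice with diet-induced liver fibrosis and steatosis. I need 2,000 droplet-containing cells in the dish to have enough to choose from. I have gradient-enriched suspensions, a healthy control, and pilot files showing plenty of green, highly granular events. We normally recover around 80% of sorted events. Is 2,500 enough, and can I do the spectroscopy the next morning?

That number assumes every recovered cell is usable, and the usable share depends heavily on your gate. The most granular green cells mostly come out opaque, with fluorescence filling the cytoplasm and no discrete droplets to measure. They still pass a fluorescence purity check. You need to cap side scatter and take the medium band.

1. Run a 100 µm nozzle at about 25 psi. Remove debris on logarithmic forward and side scatter, then exclude doublets. A SYTO16-stained aliquot will locate the cells if the cloud is unclear.
2. Plot linear side scatter against logarithmic green fluorescence, excited at 488 nm and detected at about 513/26. Linear scaling opens up the scatter bands. Use 561 nm scatter if you can, to avoid any contribution from droplet fluorescence, though that benefit has not been quantified.
3. Set the green floor above your healthy control and the dim population.
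4. Split the bright cloud into medium and high scatter bands, and test-sort both.
5. Classify 100–200 cells per band as intact, opaque or non-fluorescent by phase contrast and green fluorescence. The intact fraction, f, is the number with fluorescence confined to distinct droplets divided by all cells counted.
6. Place the ceiling where opaque cells begin to dominate, and collect the medium band. Try lowering it if too many remain.
7. Sort at least N/(f × r) events, where N is the intact number needed and r is your measured recovery. Expect f to be around one half, which gives you 2,000/(0.5 × 0.8) = 5,000 events. Substitute your own f, as it varies widely.

Recheck the collected cells and take spectra only from visibly intact ones. Do it the same day, because the opaque share grows in culture. The evidence covers just one diet model and one sorter, so do not skip the test sort.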